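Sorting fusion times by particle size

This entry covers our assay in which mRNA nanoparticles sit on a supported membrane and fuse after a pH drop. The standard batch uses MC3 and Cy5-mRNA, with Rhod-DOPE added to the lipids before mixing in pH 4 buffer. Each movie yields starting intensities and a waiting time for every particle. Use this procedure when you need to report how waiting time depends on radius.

1. Expect starting rhodamine brightness to represent volume. This anionic lipid probably enters the core with RNA while MC3 is cationic. Treating it as area makes a fourfold radius range look eightfold and flattens the apparent size dependence of fusion.
2. Size a tethered aliquot by scattering in 0–30% iodixanol, using silica standards and a Rayleigh–Gans–Debye fit, because calibration needs radii independent of fluorescence.
3. Correct for evanescent decay, which dims large particles, and separate RNA-free particles, which may behave differently.
4. Fit log rhodamine against log radius to get the slope b. Expect about 3, but measure it, since the supporting evidence covers few formulations and the mechanism is unconfirmed.
5. Convert intensities recorded before acidification using r = r_ref(I/I_ref)^(1/b), taking the reference point from that fit at matching settings. Then bin the waiting times by radius.
6. Do not use Cy5/rhodamine as a size index. Both signals follow volume, so size nearly cancels.
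7. Calibrate a labelled PEG-lipid batch too. It reports area, so a slope near 2 shows that the setup distinguishes the two cases.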